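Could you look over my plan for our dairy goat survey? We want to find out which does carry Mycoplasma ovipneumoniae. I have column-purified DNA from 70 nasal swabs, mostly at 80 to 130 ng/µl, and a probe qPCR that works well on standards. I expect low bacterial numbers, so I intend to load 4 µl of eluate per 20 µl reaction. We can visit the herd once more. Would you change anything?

Yes, I would add a 1:10 well beside every neat one. You would be loading roughly 300 to 500 ng, and around 200 ng is already a reason for caution, though not a validated limit. Sheep nasal extracts can be so inhibitory despite column cleanup that diluting them turns up several times more positives.

Mix 5 µl of eluate with 45 µl of nuclease-free water, and load the same volume in both wells. Believe specific amplification in either. The diluted well should come up about 3.3 cycles later. If the gap is clearly shorter or reversed, or only the diluted well amplifies, suspect inhibition. Tally the does found by each well alone to choose your routine template.

Spend your remaining visit on nasopharyngeal swabs. In sheep, they recover more organism with less background DNA and inhibition, while nasal swabs can miss most carriers even when diluted. Don't declare a doe clear from her nose alone.

The evidence is slim, and goats and probe assays may behave differently. If your gaps are normal and dilution finds nobody new, stay with neat.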